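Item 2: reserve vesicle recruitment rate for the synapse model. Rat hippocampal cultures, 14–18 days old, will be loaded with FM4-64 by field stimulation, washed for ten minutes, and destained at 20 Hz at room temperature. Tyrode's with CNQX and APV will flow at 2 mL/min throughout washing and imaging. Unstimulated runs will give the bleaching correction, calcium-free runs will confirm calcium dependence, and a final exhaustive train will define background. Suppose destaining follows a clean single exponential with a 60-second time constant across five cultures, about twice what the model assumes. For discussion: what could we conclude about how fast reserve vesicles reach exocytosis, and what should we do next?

Reading FM destaining as exocytosis rests on two conditions: a vesicle must lose its dye when it fuses, and the dye must leave release itself unchanged. The approach is most secure when fusion exposes the membrane for much longer than the dye needs to escape. FM4-64 leaves membranes relatively slowly, so during sustained stimulation some may be retrieved with the vesicle or linger in nearby membrane. A labelled vesicle could then need more than one fusion to empty, though results on such retention are mixed across laboratories. If each fusion released half its dye, destaining could take about twice as long and still follow a clean exponential.

The controls address other problems. Unstimulated runs correct for bleaching, calcium-free runs establish calcium dependence, and the exhaustive train removes unreleasable background. CNQX and APV suppress recurrent excitation. Continuous flow clears dye from the bath, but cannot ensure its escape from a briefly opened vesicle. Agreement across five cultures shows reproducibility, which a systematic bias would share.

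There is also a risk that an amphipathic dye in the vesicle membrane lowers release probability, and every planned run contains that dye. Room temperature could account for a real twofold difference if the model assumes body temperature, although that would not establish that dye loss tracks fusion.

The supportable conclusion is that the loaded pool loses dye with a 60-second time constant under these conditions. That figure combines recruitment, fusion and dye escape, so it should not yet replace the model's rate.

The next step is to measure first fusions with a vesicular pHluorin under bafilomycin, using the same train at room temperature, in cultures with and without FM4-64 loading. Normalise to the stimulation plateau and fit the phase after the readily releasable pool is spent. If both groups give about 60 seconds, slow delivery to exocytosis is supported and the model should be revised for that temperature. If both are faster, dye escape is the likely limit, whereas slowing only in loaded cultures implicates the dye itself. In either of those cases, use the dye-free rate.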